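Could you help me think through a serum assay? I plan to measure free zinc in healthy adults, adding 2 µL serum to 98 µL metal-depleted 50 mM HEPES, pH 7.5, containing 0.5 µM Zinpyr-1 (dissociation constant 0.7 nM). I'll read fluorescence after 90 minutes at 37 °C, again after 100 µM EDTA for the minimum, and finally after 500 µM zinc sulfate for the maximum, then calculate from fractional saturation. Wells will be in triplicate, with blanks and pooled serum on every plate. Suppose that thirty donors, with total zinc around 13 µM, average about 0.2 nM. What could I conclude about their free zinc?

The calculation gives the free zinc remaining after the probe has equilibrated with the sample, so a mass balance is needed to see whether that resembles the original value. Diluting 13 µM zinc fiftyfold leaves 260 nM in the well. A reading of 0.2 nM corresponds to a probe saturation of 0.2/(0.2 + 0.7), or 22%. With 500 nM Zinpyr-1, about 110 nM zinc is therefore on the probe, which is over 40% of all the zinc present.

A negligible disturbance would require the probe to take only a small part of the exchangeable pool. Here, if roughly three quarters of serum zinc is exchangeable, mostly on albumin, the pool falls from about 195 to 85 nM. Albumin is in large excess, so free zinc falls approximately in proportion, by a little over twofold. The size of this loss also varies with each donor's zinc and binding capacity. The EDTA and zinc additions calibrate fluorescence but cannot correct the depletion, and pooled serum will simply reproduce it.

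Dilution itself is a smaller concern. Free zinc depends mainly on the ratio of zinc-bound to unoccupied albumin, which dilution largely preserves, and roughly 12 µM albumin remains to buffer it. The result should therefore not be multiplied by fifty.

The 0.2 nM average is thus a probe-depleted value that underestimates these donors' free zinc. The undisturbed value under these buffer conditions is probably around 0.4 to 0.5 nM, although that is a rough estimate and should not be used as a correction or reference range. To measure it, pooled serum should be tested with decreasing Zinpyr-1 concentrations, for example from 500 down to 10 nM, and the donors assayed where the calculated value levels off. That will probably be at 50 nM or below, with extrapolation to zero probe if needed.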